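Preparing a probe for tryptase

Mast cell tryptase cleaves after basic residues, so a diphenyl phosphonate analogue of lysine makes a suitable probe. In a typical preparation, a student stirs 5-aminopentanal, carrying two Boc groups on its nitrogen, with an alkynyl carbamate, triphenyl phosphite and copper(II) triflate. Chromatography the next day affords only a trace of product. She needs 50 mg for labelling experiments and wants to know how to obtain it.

Such traces may arise because the Lewis acid removes one Boc group, letting the aldehyde cyclise. Double protection therefore leaves this Birum-Oleksyszyn condensation at 5% or less. Use 5-azidopentanal instead, working on a small scale behind a shield and never distilling it. Stir it with the carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature, without reductants. Expect roughly two-thirds yield, but run a pilot, since precedent is limited and other phosphites may need different conditions. Finally, release the amine with polymer-supported triphenylphosphine in THF containing water.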